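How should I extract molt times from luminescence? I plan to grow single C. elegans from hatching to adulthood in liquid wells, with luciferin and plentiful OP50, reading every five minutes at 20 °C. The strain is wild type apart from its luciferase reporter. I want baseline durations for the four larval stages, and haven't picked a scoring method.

Best answer: You'll be inferring molts from light, which is safe only while each molt leaves its usual mark. That can break down in some timing mutants in liquid, where failed shedding of the pharyngeal cuticle gives an unexplained rise instead of a dip. The rise is easily mistaken for vulval bursting, and the diagnosis then requires examining heads from the wells.

That error needs an abnormal molt. Well-fed wild-type larvae are the standard case for this assay: they stop swallowing luciferin at each molt, shed, and resume feeding. So score the dips. Correct each trace for its upward trend, apply one threshold throughout, and take the fall and recovery as molt entry and exit. Number the four dips in order and calculate your stage durations from them.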